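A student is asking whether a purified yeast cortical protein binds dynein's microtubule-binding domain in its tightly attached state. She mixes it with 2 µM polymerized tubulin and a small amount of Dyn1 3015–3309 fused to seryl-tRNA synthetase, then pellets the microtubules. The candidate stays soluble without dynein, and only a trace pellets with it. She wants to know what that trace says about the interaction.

The 3015 boundary shifts the stalk helices four residues into the weak 89:82 register.

At equilibrium, bound/free fusion = T/Kd, where T is excess polymerized tubulin. Thus, fraction bound = T/(Kd + T). Here that is roughly one fifth, versus two thirds for a strong binder with Kd near 1 µM. Each weak-state molecule may also recruit less candidate, so the trace is inconclusive.

Repeat with Dyn1 3097–3220 grafted directly onto the synthetase's coiled coil. To retain the stalk, use 3019–3309 (85:82), disulfide-linked through K3077C/A3250C in non-reducing buffer.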